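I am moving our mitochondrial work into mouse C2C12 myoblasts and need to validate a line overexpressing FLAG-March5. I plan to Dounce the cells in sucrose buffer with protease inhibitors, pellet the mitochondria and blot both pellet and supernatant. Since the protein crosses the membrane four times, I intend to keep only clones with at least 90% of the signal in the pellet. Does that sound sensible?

Drop that cutoff, because it could reject good clones. Despite its four membrane spans, a substantial share of tagged March5 can detach during fractionation and appear cytosolic. The ATPase p97 may keep extracting it after lysis, which protease inhibitors cannot prevent.

Put the p97 inhibitor NMS-873 in your lysis buffer, starting at 10 µM, and work quickly on ice. Clear nuclei, spin at 3,000 × g and then 100,000 × g, and blot equal cell equivalents of every fraction. The inhibitor's own benefit is unproven, so include a vehicle-only preparation and image intact myoblasts before discarding any clone.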